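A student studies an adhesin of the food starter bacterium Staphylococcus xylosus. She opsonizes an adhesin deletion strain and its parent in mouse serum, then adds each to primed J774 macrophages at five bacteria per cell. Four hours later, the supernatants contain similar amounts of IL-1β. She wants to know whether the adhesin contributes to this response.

**Why might similar readings mislead her?**
Equal input does not guarantee equal ingestion. Additional internalized mutants could offset weaker induction per bacterium.

**What should she measure?**
She needs each strain's IL-1β and uptake, with and without opsonization. After killing extracellular bacteria, she should wash, lyse, and plate, calculating percent uptake as 100 × intracellular count / inoculum count.

**If more mutant enters, when can she infer masking?**
She can when a deficit emerges at matched intracellular loads, or when an uptake block verified in both strains reduces release. Counts alone are insufficient, since IL-1β can be independent of uptake and opsonization can suppress it.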